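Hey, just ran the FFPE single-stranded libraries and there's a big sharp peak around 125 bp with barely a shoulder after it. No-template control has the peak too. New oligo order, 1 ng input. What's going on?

That's almost certainly adapter dimer. Empty indexed libraries run at roughly that size, and the peak in your no-template control shows it forms without sample DNA. There are three likely reasons it has taken over:

1. The new oligos are my first suspect. Incomplete end blocking or synthesis by-products let adapters and splints become ligation substrates, and a wrong stock concentration or poor annealing makes things worse. Check the modifications and purification against the protocol, measure the stocks and reanneal. If the batch is faulty, ask for resynthesis.
2. There may be too much adapter for the usable input. A nanogram of FFPE DNA can contain few ligatable, copyable molecules. Use your protocol's low-input adapter dilution, test a further twofold and fivefold dilution, and increase input to 5 to 10 ng if you can, measured by fluorometry.
3. The sample may be ligating poorly because of incomplete denaturation or extraction carryover. Heat at 95 °C for about three minutes, chill immediately on ice, and mix the viscous PEG reaction thoroughly. Repurify the extract if it inhibits a spiked control.

The quickest test is to prepare 1 ng of good fragmented DNA and a blank with both old and new oligos, borrowing a working set if necessary. If only the new set fails, you have your answer. If both work, look at the FFPE input. If neither does, replace the ligase, kinase and ATP-containing buffer. Compare them by qPCR before indexing, where a good library should come up several cycles ahead of its blank.

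You may be able to rescue the current libraries with one or two bead cleanups at about 1.0 to 1.2x, or a gel cut above roughly 145 bp, at the cost of the shortest inserts. With so little shoulder, though, I'd remake them if you have DNA left, because extra PCR won't restore complexity. Keep them out of any shared pool meanwhile, as dimers cluster very efficiently.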